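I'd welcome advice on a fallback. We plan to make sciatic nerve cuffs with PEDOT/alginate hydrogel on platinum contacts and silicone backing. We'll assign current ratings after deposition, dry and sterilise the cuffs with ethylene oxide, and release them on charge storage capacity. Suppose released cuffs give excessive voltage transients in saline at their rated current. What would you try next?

Your rating precedes a treatment, and the only check afterwards measures a different property. That arrangement lets a change go unseen, because a material can keep its slow response while losing some of its fast one.

A related coating, PEDOT/PVA-taurine, tends to have a lower charge injection limit after drying and ethylene oxide, even when its storage capacity initially looks preserved. The cause isn't established and your hydrogel differs, so for your cuffs this is only a suspicion. If it holds, your ratings will be too high and your release test will pass them anyway.

Before reformulating, run paired pulse tests. Soak new cuffs in buffered saline for 24 hours and find the current giving −0.6 V cathodic polarisation against Ag/AgCl, excluding access voltage, at your intended phase width. Dry, sterilise, aerate and fully rehydrate those same cuffs, then repeat. Include some that are only dried and rehydrated, which should reveal how much the gas contributes. After-to-before ratios consistently below one would confirm a processing loss. Either way, adopt the limit measured after sterilisation as your pre-implant rating.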